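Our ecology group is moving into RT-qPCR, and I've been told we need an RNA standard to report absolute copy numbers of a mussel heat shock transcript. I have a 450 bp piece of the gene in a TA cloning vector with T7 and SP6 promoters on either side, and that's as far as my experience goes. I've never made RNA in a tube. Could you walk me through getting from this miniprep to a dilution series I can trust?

First, sequence the insert to find which promoter makes sense RNA, since TA inserts go in either way. Linearize 5 µg beyond the insert's far end, avoiding 3' overhangs, confirm on a gel and purify.

Transcribe 1 µg with the matching kit for two hours at 37°C, using RNase-free supplies. Treat with DNase, column purify, check for one band and quantify by Qubit RNA assay. Copies/µl equals ng/µl × 6.02 × 10^14 divided by (length × 321), counting transcribed vector bases.

Make fresh tenfold dilutions from 10^8 to 10 copies/µl in 20 ng/µl yeast tRNA, keeping stock aliquots at -80°C. Reverse transcribe exactly like your samples, using random or gene-specific primers because there's no poly(A) tail. Aim for 90 to 110% efficiency, and repeat the DNase if no-RT controls trail by under ten cycles.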